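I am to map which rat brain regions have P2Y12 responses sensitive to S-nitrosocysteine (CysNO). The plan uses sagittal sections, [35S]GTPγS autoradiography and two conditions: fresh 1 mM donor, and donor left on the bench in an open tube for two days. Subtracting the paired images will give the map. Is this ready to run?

Every pixel depends on a reference that nobody has compared with untouched tissue. If a reference causes the same loss as the treatment, subtraction erases that loss. I remember a mouse line in which DNA inserted to permit deletion of Atf4 already disables the gene, so deleting it appears harmless.

My old tube is that mouse. CysNO aged like this nearly wipes out receptor-stimulated binding, probably through decay products, whereas fresh donor lowers some responses and raises muscarinic ones. Sensitive regions could look resistant, or even stimulated.

So it isn't ready. I'll map against untreated sections, add pH-matched vehicle, and score aged stock as a separate treatment. I'll call a region specifically sensitive only if fresh S-nitrosoglutathione acts similarly and 1 mM dithiothreitol during labelling restores the response.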